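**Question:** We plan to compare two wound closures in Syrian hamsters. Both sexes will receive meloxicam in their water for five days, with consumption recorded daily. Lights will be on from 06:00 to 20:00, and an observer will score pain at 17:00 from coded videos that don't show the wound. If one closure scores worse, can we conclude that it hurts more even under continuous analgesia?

**Best answer:** Observer bias would be the standard concern, but the coded videos take care of it. The weak point is inferring constant protection from voluntary consumption. If intake clusters in one part of the day and elimination is fast, an animal can swallow its whole allowance and still go hours with little drug.

Laboratory hamsters are nocturnal, and you'll score them eleven hours into their rest period. You might be comparing scarcely medicated animals, and reject a closure that would be comfortable with proper cover.

For hamsters this is only a suspicion, since clearance differs between species. In mice, meloxicam's half-life is about 2.3 hours, and night-time drinking leaves daytime levels below the estimated therapeutic range despite on-target intake. Five days at 20 mg/kg/day can also injure their gut and cause serious illness, particularly in females.

Before operating, plan a pilot in both sexes with your veterinarian, without borrowing that mouse dose. Measure plasma as the dark and light phases end, near the start and finish of treatment, and examine the stomach and small intestine histologically. If you find troughs or lesions, change the drug or route before comparing closures.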